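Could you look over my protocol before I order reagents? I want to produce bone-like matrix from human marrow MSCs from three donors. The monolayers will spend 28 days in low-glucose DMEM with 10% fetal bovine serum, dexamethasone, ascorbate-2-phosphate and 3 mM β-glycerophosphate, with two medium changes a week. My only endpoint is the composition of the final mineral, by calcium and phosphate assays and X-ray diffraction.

Your recipe suits the job. β-Glycerophosphate becomes a concern at the customary 10 mM, where the mineral has a low calcium-to-phosphate ratio, or when a readout such as marker expression needs even phosphate exposure. You are using 3 mM and assessing only mineral. At that dose the product is as bone-like as with 3 mM sodium phosphate, so changing source would gain you nothing.

Culture the cells as planned, and resist raising the dose for a bigger yield. Include some wells without cells and some without the supplement. On day 28, set aside layers for diffraction. Fix the others for half an hour with 4% paraformaldehyde in Tris-buffered saline, and wash them twice with that saline. Extract with 1 M hydrochloric acid at 37 °C for two days, then assay both ions colorimetrically.

Divide moles of calcium by moles of phosphate. Outcomes aren't uniform across laboratories, so confirm that your first batch lands near bone's 1.63, and let diffraction identify the phase. Order the β-glycerophosphate and go ahead at 3 mM.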